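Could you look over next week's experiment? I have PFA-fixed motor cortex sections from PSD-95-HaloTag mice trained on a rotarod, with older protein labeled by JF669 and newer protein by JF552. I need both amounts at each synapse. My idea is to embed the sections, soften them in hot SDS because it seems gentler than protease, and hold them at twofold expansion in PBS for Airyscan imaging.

Drop the SDS and replace PBS with three hour-long washes in pure water. Your dyes stay only while their protein stays, so even denaturation could lower your readings. Use an hour of anchoring at 0.033 mg/ml acryloyl-X, followed by gelation with 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide. That combination takes intact cortex to roughly twofold in water, while PBS sacrifices resolution. Not every lab gets undamaged tissue, so first confirm on one section that distances double, nothing tears and integrated signal above background holds.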